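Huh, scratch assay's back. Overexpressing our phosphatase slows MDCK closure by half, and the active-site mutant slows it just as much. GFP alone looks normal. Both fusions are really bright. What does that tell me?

The slowing probably doesn't need catalytic activity, provided the mutant is really dead. With both fusions that bright, my first bet is an overexpression effect, such as stressed cells or excess protein tying up binding partners. GFP alone doesn't control well for either. A real scaffolding role is next. The mutant could also be trapping substrate, as Cys-to-Ser and Asp-to-Ala tyrosine phosphatase mutants can, or retaining enough activity to matter at that dose.

The quickest test is to sort dim, medium and bright cells, matched between constructs, and repeat. A doxycycline titration is better if you have an inducible vector. Blot with an antibody against the phosphatase, aiming for near-endogenous levels, and check that the fusions are intact and properly localised.

If only wild type slows closure at low expression, you have a catalytic effect that overload was hiding. If neither does, it was probably an artefact. If both still do, confirm that the mutant is inactive on its protein substrate, since one that looks dead on pNPP or peptides may still dephosphorylate its real target. If the substrate is unknown, compare several independent active-site mutants and keep the conclusion provisional. Then test scaffolding by knockdown and rescue with wild type, the dead mutant and a binding mutant.

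On the repeat, start from equally confluent monolayers and count cells in parallel, since poor growth or death also delays closure. Image the first 12 hours or so with the GFP channel on. Bright cells falling behind dim neighbours would suggest dose dependence, and your existing images may already show that.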